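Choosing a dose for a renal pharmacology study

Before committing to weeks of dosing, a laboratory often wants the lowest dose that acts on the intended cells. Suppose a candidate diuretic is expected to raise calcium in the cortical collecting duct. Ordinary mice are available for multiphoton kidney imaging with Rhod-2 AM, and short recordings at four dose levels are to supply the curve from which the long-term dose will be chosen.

Each point on such a curve comes from dye that has entered a duct cell and been trapped there by esterases. Dye placed under the renal capsule loads proximal tubules but leaves collecting ducts nearly blank, even when sulfinpyrazone is included to block export. Every dose may then look ineffective. Properly loaded ducts present the opposite hazard: with urine flowing, some cells spontaneously flash to about three times their resting fluorescence, making an inactive dose look sufficient.

The following procedure addresses both errors. Its amounts and timings need piloting.

1. Exteriorise and steady the kidney of the anaesthetised mouse within reach of a micromanipulator.
2. Dissolve Rhod-2 AM in DMSO and dilute to 100–200 µM in saline. Fill a sharp pipette whose tip is a few micrometres across.
3. Give a filterable green tracer intravenously. Superficial segments that fill late are distal.
4. Micropuncture one of these, or the interstitium alongside, and infuse slowly. A capsular blister means the tip is too shallow. Repeat at several sites, withdraw and wait about 30 minutes.
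5. Find branching ducts with cobblestone epithelium. Require continuing flow and cytoplasm distinctly brighter than in uninjected regions, regardless of proximal brightness. Reject injured cells and punctate mitochondrial staining.
6. Image at about 1 Hz for equal periods before and after dosing. Subtract background and calculate F/F₀, taking F₀ between peaks. Follow luminal diameter, since diuresis itself may raise calcium.
7. Apply local ATP last, before classing any cell as unresponsive.
8. Plot each mouse's change in mean signal and peak frequency against dose, and identify the lowest dose that clearly exceeds vehicle.

Do not build the curve from the percentage of responding cells, which probably reflects uneven loading. Support for this delivery route is qualitative and does not favour either lumen or interstitium, so inspect both in the pilot and confirm that the signal lasts throughout a recording.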